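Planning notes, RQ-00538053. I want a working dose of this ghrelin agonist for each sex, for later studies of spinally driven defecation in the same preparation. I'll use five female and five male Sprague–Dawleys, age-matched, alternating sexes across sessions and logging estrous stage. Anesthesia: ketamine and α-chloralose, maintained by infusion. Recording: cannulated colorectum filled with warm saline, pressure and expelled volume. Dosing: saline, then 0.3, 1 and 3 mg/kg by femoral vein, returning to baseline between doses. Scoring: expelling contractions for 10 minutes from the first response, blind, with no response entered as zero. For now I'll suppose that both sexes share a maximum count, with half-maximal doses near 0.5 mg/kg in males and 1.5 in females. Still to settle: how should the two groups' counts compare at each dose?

After entering the femoral vein, the agonist distributes, crosses into the lumbosacral cord and activates neurons driving pelvic outflow. Entry could differ between sexes, although it would take roughly a threefold exposure difference to explain the whole shift. Even that would leave the working doses valid, because later studies use the same route and preparation. It would matter only for a claim about spinal sensitivity.

The receptors then meet each dose after earlier stimulation, and a quiet colorectum does not guarantee drug clearance or full receptor recovery. Roughly threefold steps limit the influence of residual drug, while desensitization would have to be substantial and unequal between sexes to reverse their order. A falling count at 3 mg/kg would justify checking that dose in previously undosed rats.

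Males should therefore give higher counts at all three doses, with both sexes near zero after saline. Assuming a Hill slope of one, the fraction of maximum is dose divided by the sum of dose and half-maximal dose. This gives roughly 38% in males versus 17% in females at 0.3 mg/kg, 67% versus 40% at 1 mg/kg, and 86% versus 67% at 3 mg/kg. The ratio narrows from about 2.3 to 1.3, and matched working doses would be about 1 mg/kg for males and 3 mg/kg for females.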